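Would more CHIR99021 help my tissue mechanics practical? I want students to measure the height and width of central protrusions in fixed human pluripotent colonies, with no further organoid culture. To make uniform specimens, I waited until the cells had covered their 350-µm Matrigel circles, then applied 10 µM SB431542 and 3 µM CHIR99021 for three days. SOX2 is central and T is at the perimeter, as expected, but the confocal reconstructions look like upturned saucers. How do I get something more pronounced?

Keep your doses and add them earlier. Your saucers are domes, the usual outcome when circles are full at induction. The SOX2 and T pattern generally develops in domes as well, so it offers no assurance that the starting density suited protrusion. Raising CHIR99021 would leave that density uncorrected.

Plate fresh aggregates, feed them the next morning, and look again in the afternoon. Begin treatment once most circles are at least about half covered, while you can still see open Matrigel. If they have already closed, start over with fewer cells. Replace the induction medium daily for three days, then select specimens whose side views show a bell or ring rising from a flat base.

Somewhat fuller circles tend to give longer protrusions, provided they have not reached confluence. The support for this is largely qualitative and from one line, so rehearse before class at around 50%, 70% and 90% coverage, plus full circles. Divide cell-covered area by circle area to get coverage, and use whichever condition gives frequent, tall protrusions.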